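Integrated copies of an HIV reporter can dwindle within a week in dividing T cells, probably because cells expressing viral genes are outgrown. Silent copies persist, so a drug that both blocks integration and silences the virus can look useless in a late count. Whenever a state hinders division, growth shifts the population towards cells that lack it.

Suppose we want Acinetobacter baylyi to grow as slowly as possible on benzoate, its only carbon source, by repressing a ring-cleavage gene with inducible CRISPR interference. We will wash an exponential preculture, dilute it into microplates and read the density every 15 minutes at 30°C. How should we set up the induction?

Here too, the cells we want are the ones that multiply least. Strongly repressed bacteria correspond to T cells expressing virus, and weakly repressed ones to those with silent copies. Inducing at inoculation might let the latter populate the well, making the knockdown look feeble.

Earlier induction is therefore not necessarily stronger. In Pseudomonas putida, waiting can nearly halve the minimum growth rate, although the evidence is narrow and the cause unproven. For Acinetobacter, test both timings. Induce some wells at inoculation, and others once log density starts rising linearly, with more than three doublings left to dilute existing enzyme. Calculate growth rates in short sliding windows, and keep the timing with the lower minimum relative to an induced non-targeting control at similar density.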